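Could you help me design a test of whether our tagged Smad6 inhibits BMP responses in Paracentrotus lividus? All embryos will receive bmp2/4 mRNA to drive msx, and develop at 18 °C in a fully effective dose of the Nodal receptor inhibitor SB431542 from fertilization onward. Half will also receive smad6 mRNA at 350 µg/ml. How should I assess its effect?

You will be reading a pathway's activity from an inhibitor's effect, which misleads when a neighbouring process also changes and influences the readout. Iodide used to remove peroxide from petals, for instance, also raises their superoxide signal for unknown reasons, leaving two explanations for altered cell shape.

Above about 220 µg/ml, Smad6 ordinarily suppresses Nodal responses too, probably through related Smads. Since Nodal induces BMP2/4, losing msx could then reflect either pathway. But that ambiguity requires active Nodal signalling. Yours is already off in both groups, and BMP comes from injected mRNA.

A straightforward comparison will therefore do. Equalize total RNA with a neutral transcript, fix siblings at the same stage, and stain them together for msx by in situ hybridization. If msx falls with the tagged Smad6, report inhibition of the BMP response.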